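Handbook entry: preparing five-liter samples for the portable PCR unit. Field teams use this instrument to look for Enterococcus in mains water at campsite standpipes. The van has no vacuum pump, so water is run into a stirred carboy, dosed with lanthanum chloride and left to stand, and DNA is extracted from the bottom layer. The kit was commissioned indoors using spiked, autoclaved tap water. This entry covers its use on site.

1. **Stir in 8.4 g of sodium bicarbonate until dissolved.** Reaching 20 mM before dosing matters most, because lanthanum alone may concentrate nothing from unautoclaved mains water, whatever happened during commissioning. Bringing the pH to between 7 and 9 cannot replace it.
2. **Follow with 10 mL of 100 mM lanthanum chloride.** This supplies 0.2 mM for floc formation.
3. **Stir for 20 minutes and rest for 60.** The flocs must collect cells and sink.
4. **Siphon away 4.5 liters, reserving a portion, and homogenize the rest.** Both layers must be sampled fairly.
5. **Validate each supply with replicate Enterococcus spikes at 0, 10 and 20 mM bicarbonate.** Capture differs among species, and the limited evidence covers only one-liter volumes.
6. **Calculate 100 × bottom-layer copies / copies in both layers.** Seek more than 60%, since 10% requires no capture at all. A negative layer makes the result undetermined, so repeat at 10⁶-10⁷ CFU per liter.
7. **Send samples for ultrafiltration if capture remains low.** Otherwise, negative field results could mislead.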